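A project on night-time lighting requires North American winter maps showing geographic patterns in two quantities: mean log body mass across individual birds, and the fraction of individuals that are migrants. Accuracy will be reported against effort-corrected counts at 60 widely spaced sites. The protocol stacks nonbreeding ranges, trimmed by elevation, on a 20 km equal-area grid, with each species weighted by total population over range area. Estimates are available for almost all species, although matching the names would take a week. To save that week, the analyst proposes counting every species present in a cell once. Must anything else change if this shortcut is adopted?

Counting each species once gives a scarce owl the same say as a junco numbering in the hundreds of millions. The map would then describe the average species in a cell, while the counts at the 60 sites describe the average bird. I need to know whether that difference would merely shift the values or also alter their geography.

The two averages differ only to the extent that local abundance covaries with the trait across the whole species list, which one owl and one junco cannot establish. I also have to ask whether the original weights would recover that abundance. They spread each population evenly over its range, so a species numerous elsewhere could dominate a cell where it is rare. Weighting might remove a bias or add a larger error, and nothing in the protocol settles which.

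Here the guidance has to be empirical. For winter birds, equal weights can follow count-based patterns in mean log mass and migrant fraction at least as well as population over range area, and sometimes much better. That rests on a narrow body of evidence, and both methods can compress geographic contrasts.

I would adopt the shortcut and keep the individual-level aim, with no other change to the mapping. The planned comparison at 60 sites is the check it needs. Those counts should stay weighted by individuals, with both R² and slope reported for each map.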